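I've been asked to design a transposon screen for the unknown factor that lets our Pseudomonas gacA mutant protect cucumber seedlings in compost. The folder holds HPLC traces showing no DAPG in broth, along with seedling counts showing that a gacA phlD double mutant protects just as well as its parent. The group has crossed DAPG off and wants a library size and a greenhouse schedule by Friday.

This screen assumes DAPG is excluded, and I can't say that yet. PhlD only supplies phloroglucinol. If compost, roots or neighbors supply it too, residual PhlABC could finish DAPG even without GacA, and broth would never show it.

First I'll delete phlA in frame in the gacA background and compare all three strains in compost. I'll also measure DAPG and inhibition with and without phloroglucinol. If only the phlA deletion weakens protection and prevents rescue, our unknown factor is probably DAPG, at least partly. The screen should wait for that answer.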